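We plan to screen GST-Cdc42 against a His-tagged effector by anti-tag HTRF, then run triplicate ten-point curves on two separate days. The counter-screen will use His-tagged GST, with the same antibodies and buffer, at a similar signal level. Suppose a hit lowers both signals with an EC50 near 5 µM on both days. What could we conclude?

A stray pipetting error can be set aside, since full curves would have agreed across days. The subtler issue is that you'd be rejecting a compound because it dims a single protein bearing both tags.

That can mislead when the protein includes the drug target. Real binders can lower the signal from a dual-tagged GTPase, possibly by altering how the fusion molecules associate, and so be mistaken for artefacts. But this requires the control to contain a partner or a close relative. Yours is just GST with a His tag, so there is no Cdc42 or effector in the well to bind.

The ordinary reading therefore stands. The compound interferes with the tags, antibodies or optical readout, and does so at concentrations that account for its primary activity. Your screen gives no evidence that it disrupts the complex. Record it as assay interference, drop it, and carry on with the hits that spare the counter-screen.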